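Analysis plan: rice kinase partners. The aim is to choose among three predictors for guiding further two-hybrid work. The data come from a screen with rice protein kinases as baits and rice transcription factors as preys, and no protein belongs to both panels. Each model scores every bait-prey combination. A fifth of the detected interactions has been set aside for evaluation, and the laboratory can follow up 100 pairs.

Rank all bait-prey combinations outside the training set for each model, and calculate precision as held-out positives in the top 100 divided by 100. Report the area under the precision-recall curve as well, using identical candidates for every model. A pooled ranking can mislead when it includes proteins paired with themselves, because self-interactions are much denser and can lift a model that finds few partners. Here the panels share no protein, so every candidate joins two different proteins. No masking or separate homodimer analysis is needed, and the ordinary comparison will determine the choice.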